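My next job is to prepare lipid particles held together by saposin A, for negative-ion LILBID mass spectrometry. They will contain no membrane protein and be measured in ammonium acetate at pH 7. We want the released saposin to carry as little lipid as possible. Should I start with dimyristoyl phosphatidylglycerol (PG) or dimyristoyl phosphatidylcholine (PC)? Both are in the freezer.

I'm tempted to judge adhesion by which molecule offers more polar bonds. But such bonds probably count for little when the holding is done at another surface.

Saposin covers lipid tails, as a nanodisc scaffold does, and tail contact may explain why headgroup bonding adds so little in nanodiscs. Picking PC as the less sticky lipid could therefore give me the broader peaks.

In nanodiscs, anionic headgroups don't raise retention, and dioleoyl PC, PG and phosphatidylserine tie. Smaller scaffolds keep fewer lipids, and short saturated PG keeps about half the usual number, while PC stays high. I couldn't have derived that, and for saposin it's only a suspicion. I'll start with PG, make a small PC batch alongside, check both by size exclusion, and compare resolved adducts at one laser energy. If the pattern carries over, PG should show fewer.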